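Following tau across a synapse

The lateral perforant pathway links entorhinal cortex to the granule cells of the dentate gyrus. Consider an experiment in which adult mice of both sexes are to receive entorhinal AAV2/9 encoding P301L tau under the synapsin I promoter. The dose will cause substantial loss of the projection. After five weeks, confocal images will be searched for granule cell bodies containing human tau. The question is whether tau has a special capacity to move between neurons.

A hasty report would find tau in a few granule cells, find no eGFP there in reporter-only mice, and conclude that tau propagates. But those groups differ in the state of their axons as well as in the protein expressed. When tau destroys this projection, co-injected eGFP also appears in scattered granule cells. Given alone, even at a higher dose, it remains within the pathway. So does tau at five weeks when its dose is subtoxic.

The most likely explanation is that dying terminals release vector, and target neurons then make the protein themselves. Uptake of leaked protein has not been excluded. Both call for a harmless protein to be tested in the degenerating projection itself.

**First, add a co-injection group.** Give these mice 2 billion particles each of tau and eGFP vectors. Give comparison mice 3 billion particles of eGFP vector alone, which also tests for damage from injection and vector.

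**Second, measure labeling and injury together.** At five weeks, count granule cells containing each protein, count surviving entorhinal neurons, and assess terminal loss. Anything that spares the pathway may reduce labeling without blocking propagation.

**Third, read the reporter.** Downstream eGFP that accompanies degeneration reveals a nonspecific route, but does not say what traveled along it. If only tau appears, continue to the next step, since eGFP may be shorter-lived or harder to detect.

**Fourth, look for transgene RNA.** Perform in situ hybridization on labeled granule cells before naming a mechanism or changing models. Transcripts point to vector transfer, which a vector-free model avoids. Their absence favors protein uptake, provided the assay detects weakly transduced neurons. Uptake can itself be nonspecific, so a degenerating vector-free model still needs a bystander protein.

Whenever the reporter appears downstream, state that granule cells contain tau, and exclude them as evidence of tau-specific propagation.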